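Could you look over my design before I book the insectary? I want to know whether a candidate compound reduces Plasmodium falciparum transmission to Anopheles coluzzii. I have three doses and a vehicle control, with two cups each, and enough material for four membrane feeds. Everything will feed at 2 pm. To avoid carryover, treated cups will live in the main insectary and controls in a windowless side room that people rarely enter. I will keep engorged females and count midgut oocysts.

Change the room allocation first. If the side room is darker, expect its mosquitoes to carry more oocysts, and more of them to be infected, which would make an inactive compound look protective. Feeding together and keeping engorged females will not prevent this, because the effect appears even at the same hour and with similar meal sizes.

1. Put one cup of every dose and of the vehicle in each room. Use separate feeders to prevent carryover, and draw each feed's mosquitoes from one uniformly reared, age-matched cohort.

2. Give all cups identical lighting. Keep them dark from 11 am, cover them with foil during feeding, and hold them in opaque containers for about 18 hours afterwards. Then return to the 12:12 cycle. Check temperature and humidity inside the containers.

3. Measure how much lighting matters in your colony. Over several feeds, split one cohort and one culture between dark and lit cups in the same incubator. Compare meal sizes in a subsample, for example by red cell counts per midgut.

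4. Analyse prevalence as binomial and counts as negative binomial, adding zero inflation if needed. Treat dose and room as fixed, along with lighting where you varied it, and treat feed and cup as random. Inspect the effects within each feed. No model can separate lighting from room if the two coincide.

5. Look for controls with at least 50% prevalence and at least five oocysts per midgut, and expect some feeds to miss that mark. Report the control values beside efficacy, calculated as 100 × (1 − treated/control). Calculate it for both outcomes, because prevalence saturates as intensity rises.

The evidence for the lighting effect rests on one colony and one parasite strain in one laboratory, which is why step 3 is worthwhile. The mechanism and the critical hours are unknown, so standardise the whole period.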